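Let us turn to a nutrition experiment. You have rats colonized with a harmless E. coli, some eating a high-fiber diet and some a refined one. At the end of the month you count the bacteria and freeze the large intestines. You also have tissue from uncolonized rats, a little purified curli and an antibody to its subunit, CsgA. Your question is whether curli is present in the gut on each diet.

The usual move is to borrow the culture protocol, treating once with formic acid and looking for monomer. Unfortunately, curli in tissue can come through that treatment still polymerized. It sits in the well, you trim off the stacking gel, and your evidence goes in the bin. Perhaps debris protects the fibers, though nobody has established that.

So you will treat three times, drying fully each time, and you will blot the wells. Set aside just over three days.

Take cecum as well as colon, since its bands are often stronger, and powder the tissue in liquid nitrogen. Boil 50 milligrams for ten minutes in 500 microliters of SDS sample buffer. Spin for five minutes at 25,000 g, then give the pellet two 500-microliter water washes.

Now comes the part to underline. In the fume hood, disperse that pellet in 500 microliters of 90 percent formic acid. Freeze the entire suspension for an hour at minus 80, and lyophilize for 24 hours in a machine that tolerates acid. Do it all again with fresh acid, and then a third time.

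Add 50 microliters of 1× SDS sample buffer, spin for two minutes at 25,000 g, and load 20 microliters of supernatant straight away, unboiled. Use a 5 percent stack over a 12 percent resolving gel, and transfer the whole thing.

What are you looking for? You want monomer around 15 to 17 kilodaltons and dimer at twice that, matching acid-treated purified curli. That standard may dissolve more easily, so it cannot vouch for your samples. If only the well lights up, do more rounds. Check specificity with identically handled uncolonized tissue and, ideally, tissue carrying a curli-deficient mutant. Examine several rats, and distrust negatives with low bacterial counts.

Finally, the evidence is slim, qualitative and from Salmonella in mice, and three rounds may not be optimal. Try zero, one and three on equal portions, and see whether your signal moves down into bands.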